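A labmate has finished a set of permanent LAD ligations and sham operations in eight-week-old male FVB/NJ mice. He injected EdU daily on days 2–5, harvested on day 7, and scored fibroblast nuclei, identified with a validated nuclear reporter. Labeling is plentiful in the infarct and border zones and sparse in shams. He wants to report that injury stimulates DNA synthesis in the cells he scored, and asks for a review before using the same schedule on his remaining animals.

Keep the schedule and report the increase as planned. First-week dosing becomes misleading in this model when the cells of interest are cardiomyocytes. Their DNA synthesis appears to peak around days 12–15, so a short-lived label given early picks up only about a tenth as much, or less. He is counting fibroblasts, which belong to the interstitial population that proliferates most strongly during the first week. His injections already overlap the response he wants to measure, and postponing them would miss its strongest phase.

The ordinary analysis applies. For every mouse, he should divide EdU-positive fibroblast nuclei by all fibroblast nuclei and multiply by 100, treating infarct, border and remote tissue separately. He should then compare ligated hearts with matching regions of sham hearts, using animals as the replicates. The nuclear reporter already lets him assign each labeled nucleus to the right cell type.

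The remaining mice should get the same dose and harvest day. His figure legend can describe the result as fibroblast DNA synthesis during days 2–5 after ligation.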